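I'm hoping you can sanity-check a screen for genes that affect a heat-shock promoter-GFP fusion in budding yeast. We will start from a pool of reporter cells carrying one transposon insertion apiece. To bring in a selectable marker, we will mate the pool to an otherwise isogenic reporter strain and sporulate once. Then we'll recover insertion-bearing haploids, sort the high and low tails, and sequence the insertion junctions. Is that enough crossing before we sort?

It is. Extra crossing matters for divergent parents, whose neighboring variants are inherited together. There, three meioses show considerably more reporter loci than one, and re-sorting doesn't replace them, though the gain is inconsistent across labs and is checked against a one-meiosis population.

Each of your cells has a single insertion in a uniform background, and you read that insertion directly. Nothing linked to it needs separating. Proceed with your one sporulation, collect the 5% tails of size-corrected GFP, and rank genes by how their insertion frequencies differ between the pools.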